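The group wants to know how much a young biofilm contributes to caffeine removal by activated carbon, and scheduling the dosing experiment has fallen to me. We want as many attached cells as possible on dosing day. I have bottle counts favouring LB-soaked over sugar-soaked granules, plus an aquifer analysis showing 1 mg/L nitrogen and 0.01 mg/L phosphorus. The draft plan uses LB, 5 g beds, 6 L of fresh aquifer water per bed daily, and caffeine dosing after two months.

A weak biofilm could make biology look irrelevant, so colonisation comes first. The bottles had one fixed allowance of minerals, which rewarded LB for carrying extra. My beds get a running supply, equal to concentration × flow × time ÷ dry mass.

By day eight, the draft provides 9.6 mg nitrogen and about 0.1 mg phosphorus per gram. Consuming 24 mg sucrose takes around 1.2 and 0.26 mg respectively. That estimate is probably generous, but phosphorus looks short. Tripling the flow to 18 L daily brings it to 0.29 mg. With minerals covered, firmly adsorbed sucrose could support several times the biomass that LB would.

I will therefore load 24 mg sucrose per dry gram, rinse, and colonise at the higher flow. Dosing moves to about day eight, because after two months the beds would probably look as though I had never loaded them. I cannot assume our aquifer behaves like the single groundwater behind this guidance, so I will first count cells from small sucrose, LB and unloaded beds under flow.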